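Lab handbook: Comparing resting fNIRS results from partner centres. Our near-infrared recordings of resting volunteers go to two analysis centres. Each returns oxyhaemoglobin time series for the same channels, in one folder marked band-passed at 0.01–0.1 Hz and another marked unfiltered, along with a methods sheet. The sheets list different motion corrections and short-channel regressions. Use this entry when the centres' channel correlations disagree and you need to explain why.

1. Set the methods sheets aside at first. They describe intended processing, and if an export skipped its filter, you could blame motion correction for the consequences.

2. Subtract each centre's unfiltered series from its band-passed series, and take the largest absolute value per recording. A zero shows that both folders hold the same data.

3. Plot power spectra at the exported sampling rate, since duplicates could be both filtered or both unfiltered. Look for steep attenuation above 0.1 Hz. A strong heartbeat peak near 1 Hz betrays a missing filter. Weak power below 0.01 Hz proves little, because detrending also causes that.

4. If the centres differ, pass their verified unfiltered series through one filter of your own, so that centre is no longer confounded with filtering.

5. Convert correlations to z = arctanh(r), and calculate each volunteer's between-centre gap before and after matching. The change estimates the mismatch's contribution, which must be measured because sizes from fMRI may not transfer.

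6. Report that contribution first. Then vary the documented steps singly, because the surviving gap does not identify its own cause.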